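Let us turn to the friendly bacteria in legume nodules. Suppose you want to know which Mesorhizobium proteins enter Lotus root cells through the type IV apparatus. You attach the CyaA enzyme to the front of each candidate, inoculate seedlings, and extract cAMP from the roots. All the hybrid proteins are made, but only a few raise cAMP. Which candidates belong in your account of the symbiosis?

You cannot exclude the quiet ones yet. Yes, export signals generally sit at the tail. Yet some proteins cross efficiently only when the enzyme sits there too, perhaps because a front tag upsets folding or chaperone binding. Even cousins with a common domain can want opposite arrangements. So give every candidate two constructs, one tagged at each end, and score them independently. You want reproducible cAMP above background that depends on the apparatus. One silent construct, however abundant, leaves the question open. We have few documented examples, so let your own pairs tell you which proteins are affected.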